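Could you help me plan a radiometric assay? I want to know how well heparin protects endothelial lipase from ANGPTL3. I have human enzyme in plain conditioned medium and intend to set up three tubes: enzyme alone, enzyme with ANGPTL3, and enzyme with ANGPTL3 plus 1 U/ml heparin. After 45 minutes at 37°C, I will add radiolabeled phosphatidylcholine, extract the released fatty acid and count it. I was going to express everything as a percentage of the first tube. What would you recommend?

Your counts will reflect how much enzyme survives the warm incubation, and heparin can reduce that survival even while it blocks ANGPTL3. After 45 minutes, a completely protected sample might give less than half the counts of your first tube. You would conclude that protection was poor.

1. Add a fourth tube containing enzyme and 1 U/ml heparin. This is the change that matters most.
2. Assemble everything on ice, with heparin going in before ANGPTL3, since it cannot undo established inhibition.
3. Warm the tubes together and chill aliquots at 0, 5, 10, 20, 30 and 45 minutes.
4. Assay at room temperature, keeping product release linear and subtracting enzyme-free counts.
5. At each time, calculate inhibition as 1 − (tube 2 / tube 1) without heparin and 1 − (tube 3 / tube 4) with it.

Full protection means that tubes 3 and 4 track each other, even if both sink below tube 1. The destabilization is only thinly documented, so let tubes 1 and 4 tell you its size in your preparation.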